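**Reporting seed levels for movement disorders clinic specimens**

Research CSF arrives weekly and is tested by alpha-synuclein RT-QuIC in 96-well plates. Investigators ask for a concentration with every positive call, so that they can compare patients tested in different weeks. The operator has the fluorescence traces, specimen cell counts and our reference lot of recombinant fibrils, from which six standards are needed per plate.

Most newcomers would prepare the standards once in water and refreeze them. However, one snap-freeze can markedly shorten their lags, and repeats shorten them more, making patients read low.

1. Dilute single-use concentrate on the day, noting any freezing before or after dilution. History and diluent matter together, as fibrils in CSF show no clear freezing shift.
2. Use seed-negative CSF as the diluent, because CSF itself can accelerate or inhibit the reaction.
3. Compare one dose in several negative donors and in water. The direction varies between laboratories, and donor differences make reported quantities approximate.
4. Score lags blind and fit lag = a − b × log10(concentration) where straight. A sample delayed by Δt relative to equal-dose standards reads 10^(−Δt/b) times its true value.
5. Test full series after zero, one and five cycles in both diluents, in three independent runs with replicates and unseeded wells, because the evidence is narrow. Compare slopes, since weak standards move most.
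6. Check cell counts and allow extra time, because invisible blood can delay seeding by hours.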